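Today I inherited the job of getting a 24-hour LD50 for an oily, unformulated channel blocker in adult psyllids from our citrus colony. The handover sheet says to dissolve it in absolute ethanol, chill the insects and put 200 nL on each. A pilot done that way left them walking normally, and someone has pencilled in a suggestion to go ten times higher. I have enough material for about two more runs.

Going higher could waste my material. Ethanol can dissolve an oily compound completely yet deliver it poorly, and a trace of nonionic surfactant can turn an apparently harmless dose lethal. I'll first dilute 1% Tween-80 hundredfold in ethanol and use that 0.01% vehicle for the stock, all dilutions and the controls. Evidence across compounds is thin, so I'll repeat the pilot doses with and without it, each against its own vehicle. Only if both fail will I raise the dose or switch solvent. My LD50 will state the vehicle.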